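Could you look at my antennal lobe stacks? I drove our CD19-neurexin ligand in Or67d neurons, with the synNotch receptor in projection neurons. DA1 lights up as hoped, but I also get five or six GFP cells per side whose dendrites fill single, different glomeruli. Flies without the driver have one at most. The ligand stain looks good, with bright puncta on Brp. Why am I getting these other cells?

My best bet is the neurexin ligand. Even with bright Brp puncta, some can sit on axon shafts and activate receptors at nonsynaptic contacts. Receptor leak is too low to explain this.

Try CD19 fused to neuronal synaptobrevin (after the transmembrane segment) or syndecan (at the amino terminus), ideally with a receptor carrying neuroligin's intracellular domain. Specificity varies between labs and constructs, so check that DA1 persists while mismatched uniglomerular cells fall to driverless levels. Rearing cooler to lower ligand expression may help meanwhile.

Your driver could also express in other olfactory neuron classes. Identify the extra glomeruli in several brains, then check them for CD19 with DA1 overexposed. If the same ones recur, cross the driver to a strong membrane reporter and check pupae too. Afferents there would point to the driver, so try an Or67d knock-in or independent insertion.

For either cause, restricting ligand to adults may help. With GAL4, add tub-GAL80ts, rear at 18°C, and shift adults to 29°C for three to five days alongside driverless controls.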